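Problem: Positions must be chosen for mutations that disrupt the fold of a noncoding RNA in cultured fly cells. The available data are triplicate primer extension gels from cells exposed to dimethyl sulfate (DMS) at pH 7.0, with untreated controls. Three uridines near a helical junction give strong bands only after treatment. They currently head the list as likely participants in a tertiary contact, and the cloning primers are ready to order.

Test the three sites for pseudouridine before ordering anything. This modified base reads as U and may react more readily with DMS, so the bands need not indicate a tertiary contact. A substitution could remove a modification and produce a phenotype that you wrongly blame on folding. Support for the association is thin and inconsistent across labs, which makes a direct check necessary.

Incubate about 30 micrograms of total RNA, never exposed to DMS, with the carbodiimide CMCT at 0.17 M in denaturing urea-bicine-EDTA buffer near pH 9 for 10 minutes at 37 °C. Precipitate it, then incubate for four hours at 37 °C in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4. Adducts leave G and U but persist on pseudouridine. Map the stops beside a sample lacking CMCT.

Treat positive sites as probable accessible pseudouridines. Negative sites remain candidates for an unusual local environment, while strong natural stops cannot be scored. Keep all three in the profile, and design folding mutants from a model restrained by A and C.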